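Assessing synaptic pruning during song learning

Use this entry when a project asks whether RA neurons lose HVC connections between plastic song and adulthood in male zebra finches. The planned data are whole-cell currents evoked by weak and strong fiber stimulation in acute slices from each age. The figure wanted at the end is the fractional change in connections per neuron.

Each evoked current is the summed response to those HVC axons that the electrodes can excite in that slice. Straight parasagittal slices may give smaller maximal currents than slices tilted by 26°, so cutting straight by habit risks building the pruning figure on undercounts. The size of any advantage is unknown, and the plane must be chosen first.

1. Set aside a few males of the same age. Maximal current falls between plastic song and adulthood, so mixed ages would confuse the comparison.
2. Halve each brain at the midline. Mount one half for straight cutting and glue the other, dorsal side down, to a 26° ramp. Alternate side and order so that neither favors a plane.
3. Cut at 300 µm. Select the slice with the most RA (over 600 µm across) and HVC fibers, to capture as much of the pathway as possible.
4. Hold cells at −70 mV. Use 50 µM picrotoxin to block inhibition, and 4 mM each of calcium and magnesium to reduce excitability.
5. Stimulate about 1 mm dorsal to RA through the pair giving the largest response. Follow a fixed search routine, since unequal effort could mimic a plane effect.
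6. Retain smoothly rising currents, which indicate direct input. Take single-fiber amplitude from uniform successes at 25–75% failures. Accept a maximum when a stimulus over three times stronger adds nothing. Sample several cells per slice, because maxima vary widely.
7. Adopt the tilt if maxima are consistently larger and single-fiber amplitudes similar, as this means more inputs are recruited. Otherwise, verify the tilt direction, then take the better plane, or either if equal.
8. Collect both ages in that plane, so that a change of cut cannot pass for pruning.
9. Divide each maximum by the age-matched mean single-fiber amplitude. Assuming linear summation, this gives a lower bound on inputs. Report the fractional loss of recruitable inputs as 1 − (mean adult count ÷ mean plastic-song count).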